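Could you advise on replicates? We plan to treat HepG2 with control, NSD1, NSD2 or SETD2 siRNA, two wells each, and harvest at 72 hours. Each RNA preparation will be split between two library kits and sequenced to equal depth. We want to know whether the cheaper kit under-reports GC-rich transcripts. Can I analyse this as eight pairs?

You can, though I paused over the use of a long-established line with no check of what it expresses. Old stocks have defects of their own, which get charged to the experiment. An inbred fly stock, for instance, can hatch so poorly that it hides a mutation's harm to embryos. HepG2 has almost no NSD1 mRNA, so that arm will probably yield only noise and off-target changes, which could be mistaken for NSD1 biology.

That mistake requires you to interpret differences between treatments. Your comparison lies within each tube of RNA, and whatever the siRNA did, both kits receive the same molecules.

Keep all eight preparations, including the NSD1 wells. Filter out barely detected genes as usual, fit kit as the effect with preparation as a blocking factor, and plot each gene's kit difference against its GC content.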